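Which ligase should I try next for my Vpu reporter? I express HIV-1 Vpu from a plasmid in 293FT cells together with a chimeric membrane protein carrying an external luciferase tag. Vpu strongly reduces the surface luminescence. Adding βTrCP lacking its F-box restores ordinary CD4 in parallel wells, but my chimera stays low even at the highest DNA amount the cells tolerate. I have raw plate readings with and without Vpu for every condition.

Calling the chimera βTrCP-independent now could send you through other ligases after discarding the right one. The deletion construct can restore CD4 and still fail, at any dose, on another dependent target. It might block proteasomal destruction while allowing lysosomal routing, but that is unproven. The evidence is also too thin to say how common this is, so test your reporter directly.

Start with your existing readings. Divide luminescence without Vpu by luminescence with Vpu for each condition, and later for each line. One means no effect. This matters because the construct alone may cut a signal by half or more. Then see whether MLN4924 and dominant-negative Cullin1 both rescue, which would point to an SCF complex.

The experiment that settles it is removing both βTrCP genes by CRISPR and returning them one at a time. Knockdown may leave enough ligase to work. Your cells can have at least three copies of a locus, so sequence them all and subclone mixed PCR products instead of trusting antibodies. Complete βTrCP2 loss may hinder growth. WD40 cuts are a fallback if early cuts give no clones, though they may leave some activity.

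Make the add-backs stable, and prioritize βTrCP2, Vpu's main partner for degrading CD4 and tetherin. Whether βTrCP1 add-back works is untested. A ratio that collapses toward one and then rebounds, even overshooting, shows a requirement and excludes a clonal accident. It does not show direct ubiquitination.

In all lines, compare wild-type Vpu with its ligase-binding serine mutant. Expect their gap to vanish with knockout and reappear with add-back. The mutation can also impair AP-1/AP-2 binding, so if the gap lingers, check whether linking the mutant directly to clathrin removes it. Shared residual activity suggests a ligase-independent mechanism.

Finally, vary reporter abundance, measure total as well as surface reporter, and include CD4 plus a Vpu-insensitive protein. Change candidates if your verified knockout protects CD4 while the chimera still goes down.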